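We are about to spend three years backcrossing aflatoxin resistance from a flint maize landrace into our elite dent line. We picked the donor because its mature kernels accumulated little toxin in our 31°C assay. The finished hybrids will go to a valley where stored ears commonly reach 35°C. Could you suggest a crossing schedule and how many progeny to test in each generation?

Your donor was chosen at 31°C, but its descendants must protect grain at 35°C. Kernel resistance can disappear across that gap while Aspergillus flavus continues making abundant toxin, so you could spend three years transferring something useless in the valley.

Sparse evidence cannot predict your donor's behaviour. Before fixing schedules or numbers, assay it, alternative donors and the dent line simultaneously at both temperatures, in two otherwise identical triplicate runs. Proceed with a donor that stays low in both, and include the hot assay when selecting progeny.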